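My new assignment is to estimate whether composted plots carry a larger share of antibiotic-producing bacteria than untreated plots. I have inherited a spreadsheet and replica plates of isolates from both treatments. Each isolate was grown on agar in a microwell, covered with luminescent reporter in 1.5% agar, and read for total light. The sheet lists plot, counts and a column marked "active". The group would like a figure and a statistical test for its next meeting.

Any comparison of proportions depends on that "active" column, and I cannot trust it yet. With the reporter trapped in agar, a poorly diffusing compound may clear the middle while the perimeter keeps shining. Summed counts would then miss real producers. If compost favours makers of such compounds, the error would bias the treatment effect itself. Loosening the cutoff will not rescue things, because I would start counting good competitors.

I will image an overlay plate for rims and rescreen from the replicas in triplicate. Week-old cultures will each get 100 µL of reporter in nutrient broth at 5 × 10^5 CFU/mL, followed by humid incubation at 30°C and readings at 24 and 48 hours. "Active" will mean at or below the reporter-free blank mean plus four standard deviations. Known nonproducers and a hydrophobic-antibiotic producer must land on opposite sides of that line.

Once hits are independently confirmed, I will compare proportions with plots as the replicates. The figure will say "detectable producers", since weak ones will still slip through.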